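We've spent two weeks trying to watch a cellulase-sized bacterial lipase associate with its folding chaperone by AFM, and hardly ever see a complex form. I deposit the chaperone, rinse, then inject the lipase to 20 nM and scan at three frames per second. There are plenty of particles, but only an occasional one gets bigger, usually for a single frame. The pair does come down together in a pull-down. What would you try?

My best bet is that the chaperone's binding face is blocked or distorted by the surface. If yours is a Lif-type foldase, it wraps around the lipase through a large interface, so lying flat on mica could easily prevent binding. These complexes are usually tight and long-lived, which makes your single-frame events more likely to be passing molecules than real association.

The quickest test is to premix the pair at about 1 µM under your pull-down conditions, dilute and deposit immediately, and compare particle heights and volumes with each protein alone. Those controls matter, because a bound lipase may add less height than you expect. Repeat the pull-down in imaging buffer too, in case low salt or missing calcium is the problem.

If premixed complexes are visible and survive scanning, change the attachment. I would tether the chaperone by the end that normally carries its membrane anchor, using a His tag on a bilayer with a few percent nickel-chelating lipid, or biotin on a streptavidin crystal. Use a gel-phase bilayer to limit diffusion, and make sure the lipase lacks the same tag. For a quick attempt without new reagents, deposit the lipase and inject the chaperone.

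The next possibility is too few productive encounters. A pull-down allows long incubation at high concentration, whereas at 20 nM an on-rate of 100,000 per molar per second means about eight minutes' wait per chaperone. Lipases also stick to tubes and cell walls. Try 100 to 200 nM from a low-binding tube, mix gently and survey fresh areas after 15 minutes.

Finally, if complexes come apart as you watch, or accumulate only outside the scanned area, the tip is removing the lipase. Use a free amplitude of 1 to 2 nm, a setpoint above 90% and less frequent scans. If brief events persist, record a small field at ten or more frames per second. Real binding should recur on chaperones, increase with lipase concentration and be absent on an unrelated protein.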